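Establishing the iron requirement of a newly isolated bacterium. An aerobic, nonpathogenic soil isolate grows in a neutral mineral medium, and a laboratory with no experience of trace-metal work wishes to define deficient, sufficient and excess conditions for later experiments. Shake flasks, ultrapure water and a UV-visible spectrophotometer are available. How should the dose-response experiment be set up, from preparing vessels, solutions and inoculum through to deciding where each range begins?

Run a wide iron series in triplicate with an iron-depleted inoculum, and define the ranges from growth rate and yield. The main difficulty is contaminating iron.

1. Use polycarbonate flasks, since glass releases iron. Soak them overnight in 1 M HCl, rinse five times with ultrapure water, and avoid foil and metal spatulas.

2. Prepare one batch of medium from high-purity salts, omitting iron from the trace mix. Keep the buffer and carbon source constant, avoiding citrate because it binds iron.

3. Make 10 mM ferric chloride in 0.1 M HCl, filter sterilize, and dilute in 10 mM HCl. Add it to cooled medium, equalize the acid across flasks, and check the pH.

4. Grow two passages without added iron to drain cellular stores. Wash twice and inoculate at an OD600 of 0.01.

5. Test 0, 0.1, 0.3, 1, 3, 10, 30, 100 and 300 µM added iron, using 25 mL per 125 mL flask at about 200 rpm and 28 °C. Include uninoculated blanks at each dose, because precipitates scatter light.

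6. Read OD600 through to stationary phase, diluting samples above about 0.5. Plot exponential growth rate and maximum OD against iron, then repeat on three days with closer spacing around the transitions.

Call a dose deficient when rate or yield falls reproducibly below about 90% of the plateau, and confirm that adding iron back restores growth. A dose giving half the maximum yield makes a useful working condition. Sufficiency begins where both measures plateau, and three to five times that threshold gives a safe margin. Excess in the toxic sense begins where growth declines again. At neutral pH, iron often precipitates first, in which case use ten times the sufficient dose and call it high iron.

Keep the same iron salt in later experiments. Fresh ferrous sulfate may be more available to your isolate than the same dose of ferric chloride, even in shaken flasks, so recheck the ranges if you switch.

If the zero-iron flasks grow almost normally, treat the phosphate and carbon stocks with Chelex, adding magnesium, calcium and trace metals afterward. Failing that, titrate bipyridyl from 50 to 400 µM, with an iron rescue control.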